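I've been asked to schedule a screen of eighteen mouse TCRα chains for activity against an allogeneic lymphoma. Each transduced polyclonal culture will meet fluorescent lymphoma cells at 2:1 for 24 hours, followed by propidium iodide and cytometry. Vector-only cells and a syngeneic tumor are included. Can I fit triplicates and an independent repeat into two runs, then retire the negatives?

Dropping candidates on one readout makes me ask whether it requires anything beyond the activity sought. If so, real positives can vanish, as when kidney cells die in a chip without releasing the injury marker. TCRα screens based on proliferation against tumor lose killers that don't measurably divide, and need splenocytes of the tumor's haplotype alongside.

But this assay counts dead targets. No T cell has to divide to register, so that route to a false negative is absent. I'll book two runs, each with all eighteen chains in triplicate, keep those that kill above controls while sparing the syngeneic tumor, and retire the rest.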